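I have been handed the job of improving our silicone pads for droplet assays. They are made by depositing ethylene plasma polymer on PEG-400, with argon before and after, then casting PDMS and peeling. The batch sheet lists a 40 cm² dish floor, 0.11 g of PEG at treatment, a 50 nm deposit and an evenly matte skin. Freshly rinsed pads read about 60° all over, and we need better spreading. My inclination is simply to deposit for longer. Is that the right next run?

These angles arise from whatever skin stays on the silicone after peeling. With PEG deeper than roughly 50 μm, the skin is lost, probably for lack of floor support, and I would expect about 115°. Here the recorded mass gives 10,000 × 0.11/(1.123 × 40), or about 24 μm, comfortably within the working range of 20–30 μm. I can therefore leave the liquid alone and thicken the deposit as intended. I will aim for 200 nm, keep both argon treatments, and remeasure several spots after rinsing.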